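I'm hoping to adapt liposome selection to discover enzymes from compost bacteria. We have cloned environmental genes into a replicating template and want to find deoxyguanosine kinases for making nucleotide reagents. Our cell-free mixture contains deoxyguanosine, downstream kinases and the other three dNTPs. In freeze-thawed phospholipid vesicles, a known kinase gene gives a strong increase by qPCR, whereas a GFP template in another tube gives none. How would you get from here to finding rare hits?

Most people would keep the vesicles that already work, load about one gene in each, and start selecting. But your controls have never shared a tube. The nucleotides made by a true hit may leak out, charged though they are, and support replication of irrelevant genes nearby. That would erode the hit's advantage however carefully you loaded the DNA.

I would start with cholesterol, which packs the bilayer more tightly. Use DOPC, DOPE, DOPG, 18:1 cardiolipin and cholesterol at 35/25.2/8.4/1.4/30 mol%.

Next, find out how much sharing occurs. Make one batch of vesicles with the known kinase and another with GFP. Finish all freeze-thaw cycles before combining equal portions, so that the two genes begin in different compartments. Keep some of each batch unmixed, and incubate all three samples with DNase in the outer solution.

Run gene-specific qPCR on starting and final samples. Convert the readings to fold amplification with A = E^(Ct_start − Ct_end), using each primer pair's per-cycle factor for E. If GFP gains more beside the kinase vesicles than by itself, you have cross-feeding. Your enrichment is A_kinase/A_GFP in the combined sample.

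Do this in replicate for both your existing membrane and the new one. Take forward whichever enriches best while returning a workable amount of kinase DNA. Should GFP still gain substantially, consider diluting the escaped nucleotide or trapping it outside, and measure again.

Then rehearse the real selection by mixing the two DNAs before encapsulation. Poorer enrichment at this stage suggests that they are sharing vesicles, so load less DNA. Once that works, move to the compost library and budget for several rounds, since each improves the odds of a hit only by roughly the enrichment factor.

The 30% figure rests on limited experience with another enzyme, and it does not seal vesicles completely. Your mixed controls will show how well it transfers.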